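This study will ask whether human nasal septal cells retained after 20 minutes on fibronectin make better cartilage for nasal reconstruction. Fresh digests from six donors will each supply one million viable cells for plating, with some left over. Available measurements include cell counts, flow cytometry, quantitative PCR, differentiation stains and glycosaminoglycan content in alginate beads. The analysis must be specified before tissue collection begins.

The obvious analysis would treat the retained cells as rare progenitors and confirm this by CD44 and CD90 positivity after expansion. However, about half the digest may attach, and cultured cells acquire these markers regardless of selection. We will therefore compare retained, washed-off and unsorted cells within each donor at equal passage.

The primary outcome will be glycosaminoglycan content after 21 days in alginate, supported by matrix staining. We will report the mean paired difference between retained and unsorted cells with its confidence interval. No matrix advantage is established, and similar growth is expected throughout.

Secondary outcomes will include markers before and after culture, collagen I and II RNA, and bone, fat and cartilage differentiation. We predict no direction for collagen or for the potency of washed-off cells, since existing findings disagree.

Capacity will cover 700,000 retained cells per donor, with 550,000 expected. Yield will be calculated as input minus cells recovered in supernatant and washes, and verified microscopically.

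Because prior evidence is sparse and inconsistent between laboratories, our first digests will test these assumptions. A nonsignificant difference will not exclude a small benefit.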